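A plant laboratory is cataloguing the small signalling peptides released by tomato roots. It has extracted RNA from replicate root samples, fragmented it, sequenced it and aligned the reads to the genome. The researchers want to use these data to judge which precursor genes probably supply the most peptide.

Sequencing samples fragments, so local depth roughly tracks how many RNA molecules contain that stretch. If a fraction f of a transcript is coding, with depth C, and the untranslated remainder has depth U, whole-transcript TPM is approximately proportional to fC + (1 − f)U.

For short precursors, f can be small. A long, deeply covered 3′ UTR then dominates, promoting even a scarcely made peptide. Only C reflects peptide-coding RNA.

Therefore rank by C, calculated as aligned coding bases divided by coding length and normalised per library, and inspect each leader's coverage. Actual peptide abundance still needs direct confirmation.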